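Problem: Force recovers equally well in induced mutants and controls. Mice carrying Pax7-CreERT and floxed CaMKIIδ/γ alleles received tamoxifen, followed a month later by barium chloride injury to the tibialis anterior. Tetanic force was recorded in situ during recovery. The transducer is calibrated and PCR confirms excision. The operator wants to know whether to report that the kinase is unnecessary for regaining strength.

Matching force traces can arise when mutant cells begin repair still carrying CaMKII. Preliminary evidence suggests that it survives at least three months after excision in dormant satellite cells, so delaying injury is unreliable.

Injure every group once to dilute the protein through proliferation, then allow eight weeks for full regeneration. In separate animals, immunoblot myoblasts from that muscle alongside controls. When the protein is gone, injure the same muscle again in the remaining mice and record force during this second recovery. Until depletion is verified, equal force cannot show that the kinase is dispensable.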